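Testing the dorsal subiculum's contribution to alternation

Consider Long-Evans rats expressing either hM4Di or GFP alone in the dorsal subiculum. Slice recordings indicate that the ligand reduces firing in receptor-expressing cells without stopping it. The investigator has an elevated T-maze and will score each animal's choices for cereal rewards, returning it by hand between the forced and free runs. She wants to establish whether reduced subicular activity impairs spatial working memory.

The most important design decision is to include, from the outset, a familiar condition in which the maze rotates between the two runs. A stationary maze offers landmarks, direction, and features of the arms themselves, and a partly inhibited animal can lean on whichever it can still use. Cleaning weakens scent but preserves visible and tactile differences. Rotation makes all these intramaze cues unreliable. Body-turn strategies are of less concern, as handled rats use them poorly.

The apparatus should be a symmetrical, rotatable cross in a room with conspicuous landmarks. Its fourth arm allows the start to stay in one room position, which is impossible when a rigid T is turned. Provide roughly twelve standard sessions of eight trials, followed by at least four drug-free sessions with rotation.

A rotated trial begins with north blocked. The rat leaves south and is directed east or west to eat. Remove it and turn the apparatus 90° or 180° in either direction. Close whichever arm now points north, open both goals, and bait only the room location opposite the sample. Release the rat from south, ideally after about ten seconds, and score by room location. Thus an east sample always makes west correct.

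Balance angle, direction, and sample side, permitting at most two identical values in succession. If every turn were 180°, returning to the same physical arm would always pay. Standard trials need equivalent handling and delay.

Test both groups with ligand and vehicle, counterbalancing drug order and preferably task order. Confirm comparable baseline accuracy and running times, and control performance well above 50% with rotation. Examine the virus-by-drug interaction in each task. A rotation-specific conclusion also needs the three-way interaction, while Bayes factors help separate spared performance from uncertainty.

The method's support comes from one laboratory. Its advantage may partly reflect difficulty or testing order, and it does not separate landmark use from directional strategies.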